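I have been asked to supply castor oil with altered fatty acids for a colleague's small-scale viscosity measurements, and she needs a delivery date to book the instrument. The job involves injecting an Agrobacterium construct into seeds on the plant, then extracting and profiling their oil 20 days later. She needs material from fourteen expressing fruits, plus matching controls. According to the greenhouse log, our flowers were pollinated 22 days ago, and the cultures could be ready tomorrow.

I should inject around day 40, eighteen days from now, and promise oil only after the day-60 harvest. Starting tomorrow would leave her empty-handed, since seeds injected that young hardly ever last three weeks. Waiting also catches the peak of oil production, though I will dissect a spare to check our plants' pace.

With dilute bacteria and a second hole relieving pressure, I must still allow for about 60% aborting. That makes 14/0.4 = 35 fruits per group my minimum, which I will divide again by the fraction I expect to express.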